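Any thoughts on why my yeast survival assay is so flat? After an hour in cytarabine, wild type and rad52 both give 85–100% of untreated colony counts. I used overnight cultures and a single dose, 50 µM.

Most likely, very little active drug is reaching replicating DNA. Ordinary budding yeast barely performs the first phosphorylation that activates cytarabine, so without an added kinase this result is expected even for rad52. The first fix is to express human deoxycytidine kinase (DCK). Paired with human adenosine kinase (ADK), it sensitises W303 without an added transporter on defined medium lacking thiamine, adenine, uracil and leucine (repair any conflicting auxotrophies). DCK alone may suffice, but check that by titration.

If your strains already express DCK, the exposure is the likely problem. Cytarabine acts during S phase, and cells from an overnight culture can spend that whole hour in lag. A brief stall may also be reversible after plating.

Dilute to an OD600 of 0.1 in that medium and allow at least two doublings, checking for plenty of budded cells. Then try 0, 10, 50, 250 and 1,000 µM, sampling at zero, one, three and six hours. Wash and plate about 200 cells, plus ten and a hundred times more for the harsher treatments. Calculate survival against the time zero count, because untreated cells keep dividing and can make arrest look like killing.

Run 0.05% MMS for an hour alongside, which should kill rad52 far more than wild type. If it doesn't, check the strain. If MMS works but cytarabine stays flat, check kinase expression, then try continuous exposure on drug plates. Add the human transporter ENT1 if sensitivity remains weak, since uptake may be limiting in other media or backgrounds.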